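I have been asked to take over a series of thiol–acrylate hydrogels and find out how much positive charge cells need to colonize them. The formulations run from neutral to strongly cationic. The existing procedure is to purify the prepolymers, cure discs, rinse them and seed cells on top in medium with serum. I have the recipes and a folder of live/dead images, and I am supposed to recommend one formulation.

My first thought is to plot density against charge, but the finished discs have only been rinsed. Even purified prepolymers can give gels that suppress colonization, probably through leftover solvent or unbound polymer. Strong charge can mask this, so a tenfold advantage might vanish with further cleaning.

I therefore need rinsed and dialyzed discs of every formulation, especially the neutral one. I will dialyze cured discs for several days in excess water, changed daily, then disinfect for one hour in 70% ethanol. Some undialyzed discs will get ethanol too, since it may extract residues itself. After three sterile PBS washes and an hour in medium at 37°C, I will seed everything together, alongside plastic controls.

At days 3 and 7, I will calculate the cationic-to-neutral live density ratio for each treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If neutral gels improve and the ratio approaches one, these cells do not require charge.

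The evidence for this is narrow, so I cannot assume recovery. For now, my images describe only the gels as prepared.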